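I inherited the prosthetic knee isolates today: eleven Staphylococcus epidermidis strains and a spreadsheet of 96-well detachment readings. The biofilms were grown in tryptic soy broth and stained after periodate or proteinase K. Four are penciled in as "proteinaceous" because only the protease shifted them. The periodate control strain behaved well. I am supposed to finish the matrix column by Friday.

What do I actually know about those four? They need protein. They could also need poly-N-acetylglucosamine (PNAG), since periodate can leave PNAG-dependent films standing, probably because the backbone survives oxidation. I was tempted to trust the control, but one strain detaching doesn't vouch for the rest. For now I'll write "protein contributes; PNAG undetermined, possibly mixed".

I need dispersin B to cut the polymer. I'll give washed wells 20 µg/ml for 30 minutes at 30°C, repeat the protease alongside, and include matched buffers plus known PNAG-dependent and PNAG-independent strains. After staining and subtracting blanks, I'll weigh 100 × (1 − treated/control) against those strains and replicate noise.

Anything both enzymes remove becomes "mixed", and dispersin B alone means PNAG-dependent. Protease alone earns "PNAG-independent" only with a negative anti-PNAG dot blot.

The pencil could still be right, as some labs find that periodate removes all their S. epidermidis films. I'll rerun it on the same plates and see whether any blot-positive strain resists it while detaching with dispersin B.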